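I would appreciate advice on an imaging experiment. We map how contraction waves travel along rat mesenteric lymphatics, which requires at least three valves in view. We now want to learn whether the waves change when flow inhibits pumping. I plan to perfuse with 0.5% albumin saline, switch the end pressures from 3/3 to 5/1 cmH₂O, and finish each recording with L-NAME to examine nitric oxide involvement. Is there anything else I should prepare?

Prepare perfusate containing 1 mM L-arginine, and fill the tubing, pipettes and lumen with it. Without this nitric oxide precursor, segments long enough for mapping rarely show inhibition at a 4 cmH₂O gradient, so you would probably film the same behaviour twice. Their resistance is thought to keep shear too low. With arginine, most should contract less often and less strongly. Some may stop altogether, so include a two-minute 4/2 step before 5/1. Report the maps as obtained under enhanced nitric oxide signalling.

Drop the final L-NAME treatment from those recordings. Arginine competes with the inhibitor, and continued slowing would tell you little about the mediator. Going up to 1 mM L-NAME is no solution, because contractions then fade even without flow.

Instead, mount separate vessels without arginine and give them 100 µM L-NAME for 20–30 minutes. To establish native nitric oxide dependence, use two-valve pieces, which usually respond unaided, and compare flow before and after treatment.

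This approach has had limited testing, so try a few vessels before booking extended microscope time.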